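A stroke researcher would naturally assume that any blocked artery can test an antiplatelet drug. Yet in mice, flow largely returns once a plain nylon plug is removed, probably because little thrombosis persists. Adding platelet-activating collagen to the plug gives treatment something to improve.

A fish biologist might equally trust intact-looking muscle. But steroid-weakened larvae may show torn fibres only after warming makes them swim, probably because rest imposes too little strain. Each default leaves out what reveals the effect.

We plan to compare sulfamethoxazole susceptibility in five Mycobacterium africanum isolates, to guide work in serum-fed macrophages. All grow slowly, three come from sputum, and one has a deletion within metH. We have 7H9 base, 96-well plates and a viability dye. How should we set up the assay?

Here too, a convenient model must represent a richer setting, and will miss responses to anything it omits.

- **Default:** Plain 7H9 matches the uncoated plug and the resting larva.
- **Revealing condition:** Vitamin B12, apparently supplied by host cells, matches collagen and warming.
- **Hidden result:** Drug sensitivity matches treatment benefit and muscle fragility.

The mechanism comes from M. tuberculosis, where B12 represses MetE, the only methionine synthase left when MetH fails. Folate is trapped and sulfonamides become much stronger. Suspect, therefore, that plain broth will understate the deletion isolate's susceptibility.

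To find out, determine minimum inhibitory concentrations with no supplement, with 1 µM cyanocobalamin (B12), and with cyanocobalamin plus 1 mM methionine, including a MetH-intact isolate. Verify drug-free growth, since B12 alone can starve defective cells. Divide the unsupplemented value by the B12 value, and look for a large ratio confined to the deletion isolate.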